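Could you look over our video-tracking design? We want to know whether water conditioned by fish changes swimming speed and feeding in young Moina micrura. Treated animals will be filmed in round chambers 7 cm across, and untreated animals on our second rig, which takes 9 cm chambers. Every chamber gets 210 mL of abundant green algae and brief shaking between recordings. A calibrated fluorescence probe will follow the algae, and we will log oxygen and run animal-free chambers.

A quick analysis could blame the fish for sluggishness produced by the chamber. Your treated animals would be in about 5.5 cm of water and your untreated animals in 3.3 cm. At the same volume, Moina rest more, swim more slowly and clear less in the taller, narrower vessel. The camera and probe would seem to confirm each other because shape affects both measurements. This happens even when oxygen and animal-free algal densities are alike.

Here is how I would proceed.

First, and most importantly, fit both rigs with the same chamber, using an adapter if necessary. Keep fill depth and shaking identical, and put both treatments on each rig.

Second, match animal size and density, starting food and illumination. Keep the algae evenly suspended, but do not count on that to remove the shape effect.

Third, convert fluorescence to algal density and calculate clearance per animal as volume × ln(final animal-free density/final grazed density), divided by the product of animal number and elapsed time. Give each water type its own animal-free chambers, and take one mean swimming speed per chamber.

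Fourth, if the rigs cannot share a chamber, decide what differences in speed and clearance would matter. Then run both setups at once in untreated water, starting with six grazed and six animal-free chambers apiece.

Fifth, examine the confidence intervals. If they exclude differences that large, either setup is acceptable under those conditions. If they are too wide to tell, add chambers. A clear gap tells you that the setups differ, without telling you why.

Finally, if the gap matters, either move the whole experiment onto one rig or run both treatments in both chambers with geometry as a factor. In either case, estimate the response to fish only between animals filmed in the same kind of chamber.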